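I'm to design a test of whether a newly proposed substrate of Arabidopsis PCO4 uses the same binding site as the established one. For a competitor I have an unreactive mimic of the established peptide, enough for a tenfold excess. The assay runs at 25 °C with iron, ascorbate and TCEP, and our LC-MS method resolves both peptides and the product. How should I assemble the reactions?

Confusing one peptide's signal with another would be the natural worry, but the method separates them. What remains open is who reaches the enzyme first. Habit tells me to block a site before challenging it. Yet filling a site without allowing a reaction may do more than block it, because the enzyme can be left in a different state when the site clears.

My blocker is just the kind of molecule that does this to PCO4. Given time alone with the enzyme, unreactive mimics can push its subsequent rate several-fold above control, probably by a conformational change that outlives binding. I don't know the size of the effect with this new substrate. If it cancelled or exceeded the competition, though, I might propose a second site, or even allosteric activation, for two peptides that share one pocket.

So the mimic and the new substrate must arrive together. I'll put them in one double-strength mix with TCEP, and put enzyme, iron and ascorbate in another. Equal volumes should give 200 µM mimic, 20 µM substrate and 0.1 µM PCO4. Six minutes of enzyme with mimic will be a separate condition, and both arrangements will have vehicle and unrelated-peptide controls, with rates taken from early linear samples.

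Specific slowing would support a shared site, whereas no change would be inconclusive, since some enhancement can survive simultaneous addition. If I see slowing, I'll vary both peptide concentrations, still adding them together, to test whether it is competitive.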